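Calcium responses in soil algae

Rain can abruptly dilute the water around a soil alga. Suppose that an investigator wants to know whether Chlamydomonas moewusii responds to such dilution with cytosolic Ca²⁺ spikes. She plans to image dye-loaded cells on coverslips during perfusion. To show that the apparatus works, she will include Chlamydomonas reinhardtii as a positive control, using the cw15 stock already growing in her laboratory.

The positive control should be walled CC1021. When dye-loaded C. reinhardtii cells on glass meet nearly pure water, about half or more of CC1021 or CC125 cells spike, but wall-deficient cw15 and CC3395 show no detectable spikes. A cw15 control would thus make a working apparatus look faulty. This pattern is established for those four strains, and the response of C. moewusii has to be measured directly.

Load the test alga and CC1021 with dextran conjugates of Oregon Green BAPTA and Texas Red, and attach them to glass. Shock about 20 cells of each for 60 seconds by changing from buffer to deionized water containing 50 µM CaCl₂, flowing at 3 ml/min. Give other cells of each kind a buffer-to-buffer change. A gentle step, such as removal of 50 mM sorbitol, is too weak even for CC1021.

Where calcium and pH must stay fixed, substitute an hour or more in buffer with 100 mM sucrose, followed by 10% buffer without sucrose. Adjust both to 300 µM Ca²⁺ and pH 7.4.

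Collect a cell-body image every 200-300 ms. After smoothing and baseline correction, count increases in the green/red ratio that exceed 3% for more than one frame. Spikes in C. reinhardtii average just 6% or so, and the criterion requires a signal-to-noise ratio of at least 10.

If the test alga spikes well above its own control, continue with it. If neither alga spikes, examine loading, noise and perfusion. If only CC1021 spikes, verify the test alga's signal-to-noise ratio and that its dye responds to calcium. Should either check fail, correct the preparation and repeat. Should both pass, the alga responds poorly in this assay, although the comparison does not reveal why. In that event, report no detectable response under these conditions and use CC1021 or CC125 for further work on the spikes.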